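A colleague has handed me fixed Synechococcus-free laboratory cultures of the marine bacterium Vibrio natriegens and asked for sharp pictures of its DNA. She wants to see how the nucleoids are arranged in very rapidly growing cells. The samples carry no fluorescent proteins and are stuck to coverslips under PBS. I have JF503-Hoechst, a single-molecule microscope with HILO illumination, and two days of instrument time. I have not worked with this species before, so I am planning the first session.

My instinct is to drop probe into the PBS and start, since binding makes the flashes and thiols send many dyes dark. That would give an image, but probably a needlessly blurred one. In fixed E. coli, rhodamine–Hoechst probes are brighter in Tris with cysteamine (MEA), and their binding times barely change. JF503 benefits most. Precision goes roughly as 1/√N for N photons, so an approximate doubling of signal would take about a third off my error. I don't know that this holds in Vibrio, so the first morning will include a check.

1. I permeabilise with 0.5% Triton X-100 for 45–60 minutes, wash, and inspect the cells, as this species may need different timing.
2. I prepare the part that matters most, a fresh solution of 100 mM Tris, 100 mM MEA and 10 mM NaCl. The pH is set to 8.0 after adding MEA. It needs no oxygen scavenger.
3. I begin with 400 pM probe and edge towards 800 pM, stopping short of overlapping spots. These DNA-rich cells may need only the low end.
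4. I acquire 10,000–15,000 frames in HILO at 1–5 kW/cm². Events last about 20–50 ms, so 25 ms exposures should suit.
5. I image the same cells in PBS with the same probe concentration and settings, washing at least three times at each change. On another coverslip I reverse the order.
6. I compare photons per frame and nearest-neighbour precision while the localisations are still unmerged.
7. I compare event durations, since shortening could mean induced blinking, and plot the localisation rate to see that it stays level.
8. If the gain holds, I use Tris–MEA for all her samples and merge consecutive localisations for the final pictures.

The two solutions differ in buffer species, pH, salt and thiol. Without a matched MEA-free control, I can only tell her which complete recipe works better.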